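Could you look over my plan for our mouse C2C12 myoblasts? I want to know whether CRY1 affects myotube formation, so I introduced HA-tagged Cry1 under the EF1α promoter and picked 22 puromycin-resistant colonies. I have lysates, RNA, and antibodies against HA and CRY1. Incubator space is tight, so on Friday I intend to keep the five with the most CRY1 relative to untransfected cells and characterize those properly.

Change Friday's cut, because it could remove your best clones. CRY1 represses its own gene and the genes for the PER proteins that shield it from degradation. A working clone can therefore contain less total CRY1 than untransfected myoblasts, even with ten times the mRNA. If space is short, freeze clones while you test them.

1. Blot for HA and advance every clone with a full-length band, however faint.
2. Measure Dbp mRNA in all of these against parental and, ideally, empty-vector cells grown alike. Use 2^(−ΔΔCt) with a stable, nonglycolytic reference, since CRY can repress glycolysis.
3. On an equally loaded CRY1 blot, quantify the tagged band, the endogenous band and their sum. A weakened endogenous band is encouraging, and the sum has no pass mark.
4. Look for lower PER1 and PER2 and higher BMAL1.
5. Choose five that fit this pattern and reproducibly repress Dbp beyond control variation, regardless of how they fuse.

Evidence for the protein decrease is limited, so your blots may or may not show it.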